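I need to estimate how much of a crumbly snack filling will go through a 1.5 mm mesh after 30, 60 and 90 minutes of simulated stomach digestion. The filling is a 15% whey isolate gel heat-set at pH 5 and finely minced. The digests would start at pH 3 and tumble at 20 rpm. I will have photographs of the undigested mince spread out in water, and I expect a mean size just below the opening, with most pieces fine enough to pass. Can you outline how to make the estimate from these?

You can use the photographs in the ordinary way. Such pictures overpredict passage for whey gel set at pH 3, which looks fine enough yet leaves about a fifth of its nitrogen on this mesh between 30 and 90 minutes of tumbling. Your digest starts at pH 3, but your gel was set at pH 5. Fine mince of that gel passes completely under your conditions, and dispersed images correctly anticipate this.

Proceed as follows.

1. Mince the filling exactly as you would for digestion, and take portions from across the batch so that the pictures represent it fairly.
2. Dilute each portion in water and spread it in a shallow dish until the pieces lie apart. Avoid crushing them.
3. Photograph the dish from directly above, against a contrasting background, with a ruler in the plane of the particles.
4. Calibrate the scale, outline the particles in your software, and check by eye that the outlines follow real pieces.
5. Convert each projected area to an equivalent diameter, using diameter = 2 × √(area ÷ π).
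6. Plot the size distribution, mark the 1.5 mm opening, and confirm that the mince is as fine as you expect. Give the distribution along with the mean.
7. Write down the prediction, identifying it as based on images. State the protein concentration, setting pH, mesh, starting pH of the digest and tumbling speed, so that readers know where it applies.

The estimate concerns physical passage only. A piece can go through the mesh with its protein largely intact, so if you later want to know the extent of hydrolysis, measure free amino groups separately.

For the present question, you need no extra sieving series. With the sizes you describe, go ahead and predict complete passage at 30, 60 and 90 minutes.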